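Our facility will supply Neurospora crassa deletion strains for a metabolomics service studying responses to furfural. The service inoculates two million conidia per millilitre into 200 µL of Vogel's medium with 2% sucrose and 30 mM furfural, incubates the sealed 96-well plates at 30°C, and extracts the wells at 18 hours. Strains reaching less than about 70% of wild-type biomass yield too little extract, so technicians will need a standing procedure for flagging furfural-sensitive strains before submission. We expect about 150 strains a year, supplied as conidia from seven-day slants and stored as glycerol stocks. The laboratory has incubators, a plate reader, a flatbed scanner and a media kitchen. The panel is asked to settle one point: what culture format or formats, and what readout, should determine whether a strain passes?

The convenient screen would be colony diameter on furfural agar, read with the scanner. But a hypha on agar has free access to air and keeps advancing into fresh medium while furfural evaporates. A conidium at the service sits submerged among 400,000 others, under a seal that retains furfural and restricts oxygen. It has to germinate while the population reduces a shared dose to the less toxic alcohol, and any delay comes straight out of its 18 hours. A strain that germinates or detoxifies slowly could spread well on agar and still fail there, so I want the sealed well, with the same inoculum.

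Would agar earn a place as a second test? If the two disagreed, I would believe the well every time, so it could never change a decision. Flasks would make biomass easier to collect, but their aeration changes the conditions I need to reproduce. Nor does throughput force a substitute, since 150 strains a year is about three a week.

Thawed conidia could lag because of freezing injury, but the service receives conidia from seven-day slants, so testing that same material removes the problem. I might also be tempted to divide each strain's growth by its own growth without furfural. That would pass a generally slow strain that still yields too little extract, so the denominator has to be wild type in furfural.

The readout is less secure. Germlings scatter light fairly evenly, but older hyphae clump and climb to the surface, where one central beam can misjudge them. I don't know how far they will get in 18 hours at this dose. Reading several positions per well should reduce that error, although it cannot guarantee that absorbance tracks mass.

I would therefore use one format, the service's sealed 96-well culture, copied exactly and run in replicate wells. A strain passes if its multipoint OD600 at 18 hours, less its starting value, reaches 70% of wild type on the same plate. Before making this routine, I would check absorbance once against the dry weight of pooled wells from strains spanning the cutoff, borrowing a balance if necessary. I am confident of the format and moderately confident of the optical readout until that comparison is done.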